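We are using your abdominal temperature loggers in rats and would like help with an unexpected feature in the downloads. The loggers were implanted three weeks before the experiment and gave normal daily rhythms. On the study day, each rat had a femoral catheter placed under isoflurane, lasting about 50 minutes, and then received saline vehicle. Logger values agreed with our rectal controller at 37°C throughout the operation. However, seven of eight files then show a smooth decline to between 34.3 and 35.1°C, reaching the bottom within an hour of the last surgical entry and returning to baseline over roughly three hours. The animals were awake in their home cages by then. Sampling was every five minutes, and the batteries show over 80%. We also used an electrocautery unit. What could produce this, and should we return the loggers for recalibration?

This is most likely real hypothermia after anesthesia, and I would not return the loggers on this evidence. They agreed with your rectal controller during surgery and came back to baseline afterward. Cautery interference would give spikes, gaps or resets during use, rather than a smooth, delayed dip.

There are three likely contributors:

- The main one is losing heat support while thermoregulation is still impaired. Isoflurane dilates skin vessels and suppresses heat production, and although it clears quickly, awake rats can keep cooling. At ordinary room temperature, this alone can explain your dip. Keep half the cage over a 37°C mat for about six hours, or recover them at 28 to 30°C, until they hold their baseline unaided. Log through 24 hours, since an occasional rat cools after warming ends.
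- Room temperature saline or wet fur adds to the loss. Warm fluids to 37°C and dry the animals.
- Any sedative or opioid given could prolong the dip, so compare dosing times with the traces and extend warming if needed.

Check the air temperature beside the cages, when each rat left the pad, and whether the eighth was kept warmer. Next time, take rectal readings 30 and 60 minutes after surgery. If these match the loggers, the readings are real. If they differ consistently by more than about 0.5°C, test the loggers after explant in a stirred bath at 34 and 37°C against a reference thermometer, and send us the files if they are out of specification.

Keep these data, and warm all groups identically, since this dip could mask or mimic a drug effect. Check each rat's minimum and time below 36°C, because groups that match may all be hypothermic.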